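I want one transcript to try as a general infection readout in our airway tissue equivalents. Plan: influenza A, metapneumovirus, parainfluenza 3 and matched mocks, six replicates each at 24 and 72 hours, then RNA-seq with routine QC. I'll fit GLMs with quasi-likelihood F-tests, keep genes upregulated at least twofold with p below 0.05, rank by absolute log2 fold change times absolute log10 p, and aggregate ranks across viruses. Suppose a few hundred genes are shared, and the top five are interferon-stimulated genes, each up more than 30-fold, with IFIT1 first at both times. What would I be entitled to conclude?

Let's first ask whether the twofold cutoff could have picked our winner. The filter decides which genes enter the list, but it does not change their scores. A 30-fold rise is about 4.9 on the log2 scale, against less than 1 for an upregulated gene we excluded. That gene would need about five times the log p magnitude to compete, which is implausible against strong, consistent induction. Moving the cutoff to 1.5-fold or fourfold would change the length of the shared list and almost certainly leave its top alone.

Next, what does IFIT1 respond to? Interferon and viral RNA sensing both induce it, so its appearance with all three viruses makes biological sense. Sterile interferon stimulation would also raise it, and a virus that strongly suppresses interferon might raise it less. That limits its specificity and reach, but does not undermine comparing these infections with matched mocks.

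We can conclude that IFIT1 is a well-supported candidate readout of the host response to these three viruses, in this tissue model, at 24 and 72 hours. The other four may perform just as well, and we have not shown that it measures viral load. We should take IFIT1 forward by RT-qPCR in independent infections across a dose range, alongside viral RNA.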